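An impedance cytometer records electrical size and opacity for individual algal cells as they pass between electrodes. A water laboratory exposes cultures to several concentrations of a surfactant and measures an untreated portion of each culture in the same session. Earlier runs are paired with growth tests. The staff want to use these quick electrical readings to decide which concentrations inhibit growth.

A hasty comparison of means could declare an inhibitory dose harmless if some cells swell while others shrink.

Write a cell's scaled measurements as x = b + sv + ε, where b is the session baseline, v the response signature and ε noise. Let s equal +1 with probability p, −1 with probability q, and zero otherwise.

The matched control mean estimates b, so subtracting it gives d ≈ sv + ε. The expected difference is (p − q)v, although the responding fraction is p + q. When p = q, even unlimited averaging reveals nothing.

A linear score cannot recover both groups, since its value at zero lies between its values at +v and −v. We therefore need a curved boundary. Train a support vector machine with kernel exp(−γ‖d−d′‖²) on individual differences from untreated and inhibited cultures.

With well-separated groups, the fraction classified as affected approaches p + q. Call a dose inhibitory when that fraction exceeds half.

This model is unproven for these algae, so inspect histograms for both tails and compare votes and averages with growth results from withheld sessions.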